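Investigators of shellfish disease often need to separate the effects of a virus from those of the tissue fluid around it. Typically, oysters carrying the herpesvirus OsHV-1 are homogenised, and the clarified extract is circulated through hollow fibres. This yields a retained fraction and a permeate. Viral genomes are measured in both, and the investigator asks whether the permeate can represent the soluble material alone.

Declaring a permeate harmless after 95% removal confuses a proportion with a dose. Although virion size predicts complete retention, a 750 kDa membrane can transmit one genome in twenty, some within infectious particles. From heavily infected tissue, that remainder can kill injected susceptible oysters as readily as the feed. Membranes are therefore selected by bioassay. Begin at 500 kDa, calculate dose as permeate concentration times injection volume, and compare survival against feed and seawater controls. Refilter if infectivity remains. Support for this cutoff is limited, so each system requires its own validation.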